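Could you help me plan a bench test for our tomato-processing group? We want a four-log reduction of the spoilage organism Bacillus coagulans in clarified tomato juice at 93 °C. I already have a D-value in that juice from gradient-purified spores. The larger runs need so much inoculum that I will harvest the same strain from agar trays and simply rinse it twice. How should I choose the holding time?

Get a new survival curve using the rinsed inoculum. In B. subtilis and B. cereus, lightly washed spores die more slowly in wet heat than purified ones, especially after growth on agar, so four times your existing D-value may fall short. That evidence is thin and mainly concerns dense aqueous suspensions. You will have to check whether it carries over to your species in juice.

Split each of two or more independent harvests, rinsing one half as planned and gradient-purifying the other. Keep spore numbers, refrigeration and any heat activation equal. Heat both in your juice at 93 °C, withdraw and chill samples at intervals, and count colonies. Plot log10(survivors/starting count) and find the time to −4. Use 4 × D, with D = −1/slope, only if the line is straight throughout. Similar germination, core water or calcium dipicolinate cannot substitute for this measurement.

Base the hold on the slowest-dying rinsed batch, plus come-up time and a margin between batches. Confirm it at the coldest point with enough of that inoculum to detect four logs, and repeat if the rinsing changes.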